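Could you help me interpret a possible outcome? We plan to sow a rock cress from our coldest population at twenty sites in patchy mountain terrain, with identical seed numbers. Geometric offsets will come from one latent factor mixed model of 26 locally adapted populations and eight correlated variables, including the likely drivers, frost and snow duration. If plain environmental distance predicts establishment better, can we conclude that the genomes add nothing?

Unequal sowing effort would be the usual objection, but your seed numbers are matched. I would look instead at how many overlapping predictors you are asking a small sample to untangle. When predictors travel together, chance has a large say in which gets the credit, and predictions suffer wherever they occur in new combinations.

Your 26 populations must divide each SNP's response among frost, snow and six related measures. The errors probably raise offsets unevenly, and a joint fit can rank worse than plain distance even when adaptation is real. You could therefore dismiss informative genomes.

Before concluding anything, fit a separate model for each standardized variable and stack the effect sizes as eight columns of one matrix, B. Score each site as dᵀBᵀBd/L, where d is its difference from the source on the same scales and L is the SNP count. This counts shared effects more than once, yet can rank better. The advantage is unvalidated in the field, so test these stacked offsets against your establishment records too.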